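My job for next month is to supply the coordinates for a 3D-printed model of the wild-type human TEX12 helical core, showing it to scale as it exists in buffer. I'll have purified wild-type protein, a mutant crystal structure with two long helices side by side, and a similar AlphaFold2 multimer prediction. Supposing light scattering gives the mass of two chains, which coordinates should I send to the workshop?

A dimer weighs the same whether its chains are straight or bent double. For the wild-type TEX12 core, the mutant crystals and AlphaFold2 multimer get the count right but overstate the solution length by up to twofold, so I shouldn't print either. The crystal isn't even of my molecule, and that mutant becomes an extended tetramer in solution.

I need small-angle X-ray scattering on the wild type. I'll inject more than 5 mg/ml onto an in-line Superdex 200 Increase 10/300 column at 0.5 ml/min and use frames where one species dominates. The maximum dimension of the distance distribution, P(r), gives me the length. For thickness, I'll plot ln[qI(q)] against q², where I is intensity and q is the scattering vector magnitude. The straight region has slope −Rc²/2, with Rc the cross-sectional radius. Roughly 8–9 Å indicates two helices, and 10–14 Å indicates four.

This dimer is short and four helices thick, so I'll fit models with folded-back chains to the whole curve.

A benchmate reading these notes asks, "What makes it so short, and does your plan hang on that?"

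Most likely each chain forms a hairpin, although scattering can't resolve the packing. The measured dimensions hold whatever the explanation. I'll send the workshop a smooth surface of the compact model that fits best.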